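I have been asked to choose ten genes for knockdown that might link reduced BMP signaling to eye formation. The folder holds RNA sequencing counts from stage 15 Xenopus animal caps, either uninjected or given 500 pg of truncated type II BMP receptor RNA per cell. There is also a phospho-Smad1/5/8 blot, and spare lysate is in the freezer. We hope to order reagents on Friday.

Ranking by fold change could hand me Activin/Nodal targets. This receptor can suppress Smad2 before fully inhibiting BMP, and that combination promotes retina. Since labs report differing results, I'll probe our lysate for phospho-Smad2 first. Then I'll titrate downward against both phospho-Smads and retest candidates at the strongest BMP inhibition leaving phospho-Smad2 within control variation. If none exists, I'll label them dual-inhibition candidates. Any retinal application outside caps needs a comparison with and without Activin/Nodal inhibition, since extended dual blockade can repress eye-field genes in adherent human embryonic stem cells.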